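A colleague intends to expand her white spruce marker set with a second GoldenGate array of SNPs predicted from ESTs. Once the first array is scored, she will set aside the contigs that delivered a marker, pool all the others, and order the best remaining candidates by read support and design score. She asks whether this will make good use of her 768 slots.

Her pool may mix unequal prospects. In Atlantic cod, about half of assays from untried contigs, or from new sites on failed contigs, become markers. Only about a third do where the contig's earlier SNP was monomorphic. The evidence comes from a single cod array, so she should check it in spruce by tallying markers per assay for each history, with roughly 150 assays per group. I recommend giving untried and failed contigs equal first claim, and limiting monomorphic contigs to that comparison, essential genes and spare slots.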